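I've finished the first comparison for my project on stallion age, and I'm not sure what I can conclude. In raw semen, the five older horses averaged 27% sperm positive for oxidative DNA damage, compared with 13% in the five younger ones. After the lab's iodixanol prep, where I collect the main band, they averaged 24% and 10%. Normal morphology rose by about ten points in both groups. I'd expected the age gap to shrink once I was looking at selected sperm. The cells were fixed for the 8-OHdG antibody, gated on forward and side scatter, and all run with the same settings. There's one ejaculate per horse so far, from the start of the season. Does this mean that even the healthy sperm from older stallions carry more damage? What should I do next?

No, not yet. The older horses' samples had more 8-OHdG-positive cells before and after the prep, but you haven't shown that those cells were healthy. Your prep may retain dead sperm, and scatter can't tell which were alive before fixation. Dead and dying sperm are often heavily oxidised, so more of them in the older samples could explain the whole gap.

Check first which layer your main band sits on. Iodixanol at 40% or more is only a cushion, because dead and DNA-fragmented sperm float on it with the good ones. They separate at about 30% (1.163 g/ml), where damaged sperm mostly sink. A lighter upper layer can still hold back malformed sperm, which could explain why morphology improved while damage fell by only three points in each group, leaving the same 14-point gap. Timing matters too, since early-season ejaculates can contain long-stored sperm, and your older horses may have accumulated more.

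I'd repeat the comparison this way:

- If your band sits on a cushion, mix extended semen 1:1 with 60% iodixanol to give 30%, and layer it between 40% and 20%, using 2 ml each. Spin at 1,000 g for 20 minutes, remove the surface band and collect the 20%/30% interface. Oxidised sperm may not separate like fragmented ones, so first check viability and 8-OHdG in every band.
- Clear stored sperm with daily collections for about a week, then take three ejaculates per horse at matched intervals. If that's impractical, sample during regular midseason use.
- Add a fixable live/dead dye before fixation, typically for 20 to 30 minutes in protein-free buffer, then wash. Far-red pairs well with a FITC antibody, and a mixture of fresh and killed sperm sets the gate. Your existing fixed cells can't be stained for viability retrospectively.
- Measure 8-OHdG within live single sperm in both raw and prepared samples, using a DNA counterstain to exclude debris. Record viability, motility and recovery too.
- Include an isotype or secondary-only control and a positive control treated with peroxide and ferrous iron, with both ages in every batch.

If the gap disappears within live sperm while remaining overall, dead cells explain it. If it disappears everywhere after regular collection, storage or season is likelier. If it persists in live sperm, you have evidence that age is associated with damage even in membrane-intact cells.

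Plot each horse and analyse five per group, averaging repeat ejaculates, since one or two stallions could drive these means. For now, report that the prep improved morphology without narrowing the observed age difference.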